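Two hours after a foreign RNA polymerase is switched on in yeast, silenced DNA still shuts it out almost completely. Leave the enzyme on for generations and much of that protection seems to vanish, possibly because it exploits occasional brief openings.

Stem cell screens have their own deadline. Potent differentiation factors act within a day, but the cells carrying them then divide slowly and die more often, so later harvests lose strong hits. In both cases, events after the initial effect wear away the evidence for it.

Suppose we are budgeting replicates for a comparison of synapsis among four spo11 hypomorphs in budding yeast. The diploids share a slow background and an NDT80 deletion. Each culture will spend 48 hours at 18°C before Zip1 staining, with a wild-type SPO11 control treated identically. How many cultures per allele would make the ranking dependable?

No number can secure it, because every replicate includes the same long wait. Like the polymerase, weakened Spo11 gets prolonged opportunity, and probably keeps breaking DNA throughout the arrest. Some severe mutants that rarely synapse end up with synaptonemal complex in almost all nuclei, whereas others gain little. Replication could make a false order look precise, and the control, whose recombination barely changes, would give no warning.

Unlike the stem cell screen, this experiment cannot just be harvested on one early date, since nuclei must be matched by stage. Spend the first cultures on time courses of NDT80 strains, bracketing 30 hours at 18°C. Then put the replicates at each strain's prophase peak, scoring Zip1 in at least 100 nuclei per sample chosen by Red1 staining.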